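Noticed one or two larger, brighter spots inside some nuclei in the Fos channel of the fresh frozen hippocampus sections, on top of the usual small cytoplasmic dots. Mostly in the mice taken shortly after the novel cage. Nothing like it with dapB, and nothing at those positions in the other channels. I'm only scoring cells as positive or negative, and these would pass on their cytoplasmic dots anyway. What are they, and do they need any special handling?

They are almost certainly active Fos transcription sites, and they need no special handling for your scoring. When the gene is firing, many nascent transcripts sit together at the locus and appear as one large, bright spot. You see one or two because there are two alleles, and either may be inactive or outside the section.

The timing fits well. Nuclear Fos foci appear within a few minutes of neuronal activation and usually subside within about 15 to 20 minutes of a brief stimulus, while cytoplasmic mRNA peaks at around 30 minutes. A mouse that keeps exploring can easily have cells with both. The clean dapB and empty other channels also argue against nonspecific amplification or lipofuscin.

Keep your current threshold, with the same rule for every animal. Only a few details could matter as you go:

- If software does the scoring, check on a few images that the foci don't raise an automatic intensity threshold and hide the smaller dots.
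- Set your exposure for the cytoplasmic dots. Some saturation of the foci is harmless for a positive or negative call.
- If you come across cells with only nuclear foci, decide once how to treat them. I would count clear ones as positive, since they have just been activated, but bear in mind that handling in the last few minutes before collection can induce them too.
- If you later count transcripts, record the foci separately, because each contains many RNAs and its brightness won't convert reliably into a number.

You don't need another control. If you ever want to prove their identity or use them to time activation, as in catFISH, an intronic Fos probe should label the same spots. For now, a line in the figure legend calling them putative transcription sites is enough.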